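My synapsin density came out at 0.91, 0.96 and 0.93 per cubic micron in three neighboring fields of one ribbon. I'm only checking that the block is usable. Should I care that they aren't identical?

No, that is very good agreement. Your fields are all within about 3% of their mean of 0.93, which is easily explained by counting noise and small differences in how much space cell bodies and vessels occupy. The density is also about what you would expect for cortical or similar neuropil, roughly one synapse per cubic micron.

As long as the puncta look crisp and persist across adjacent sections, and the ribbon is reasonably free of folds and holes, call the block usable and carry on. Save the staining conditions, exposure and threshold with these numbers, as they make a handy baseline for later ribbons.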